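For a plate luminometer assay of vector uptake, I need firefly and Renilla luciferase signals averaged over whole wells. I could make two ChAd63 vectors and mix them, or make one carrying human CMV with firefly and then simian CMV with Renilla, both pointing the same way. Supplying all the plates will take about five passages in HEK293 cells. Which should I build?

The single vector saves a preparation but could cost me firefly. In this backbone and cell line, the gene between those promoters can be nearly gone by passage three, probably because even about 61% identity allows recombination.

If I needed both enzymes in every cell, I'd first try CMV with human EF1α, then digest the working stock's DNA beside its plasmid to confirm that firefly remained. Whole-well readings don't require that. I'll build two vectors, grow them separately and titrate the mixture until both signals are comfortably measurable.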